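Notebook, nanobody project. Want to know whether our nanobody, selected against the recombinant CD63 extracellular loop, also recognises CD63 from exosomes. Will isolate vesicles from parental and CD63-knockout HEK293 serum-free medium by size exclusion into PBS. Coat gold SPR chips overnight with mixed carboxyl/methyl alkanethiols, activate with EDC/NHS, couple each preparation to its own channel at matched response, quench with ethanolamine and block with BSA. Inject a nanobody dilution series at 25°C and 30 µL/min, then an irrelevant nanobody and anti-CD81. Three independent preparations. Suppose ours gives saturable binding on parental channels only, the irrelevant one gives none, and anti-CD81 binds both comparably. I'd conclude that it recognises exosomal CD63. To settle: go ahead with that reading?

Let's start with how much signal we could expect. A 100 nm vesicle weighs roughly 300 million daltons and a nanobody about 15,000. With perhaps ten to a hundred accessible CD63 molecules per vesicle, a few thousand response units of vesicles would give roughly one to fifteen units of binding. That is small, and amine coupling could mask some epitopes. But both effects would tend to hide binding, and we are supposing a resolved, saturable curve.

Could something else produce a signal that small? Refractive index mismatch would rise roughly linearly with concentration and appear on both channels. Sticking to BSA, exposed methyl groups or membranes should also appear on the knockout surface. Matched loading, comparable anti-CD81 binding and the silent irrelevant nanobody make an empty knockout channel or a generally sticky parental channel unlikely.

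Next we can compare delivery with consumption. At 30 µL/min, even 10 nM nanobody supplies about 300 femtomoles a minute, against roughly a femtomole or less of sites, so the solution will not run out. Slow diffusion or rebinding among vesicles could distort rate constants, but we are only asking about recognition.

Finally, we should ask what carries the target. Size exclusion removes most free protein, and serum-free medium avoids bovine vesicles. Vesicles may flatten on the chip, but they would still present cell-made, glycosylated CD63. The knockout might remove a partner protein too, though accidental recognition of that partner is far-fetched for a nanobody selected against the CD63 loop. Size exclusion also collects small vesicles budded from the plasma membrane, so "exosomal" carries its usual operational meaning here.

I would go ahead with that reading as planned. If the results come out as described across the three preparations, I am fairly confident that the nanobody recognises CD63 on these vesicles, and the risk of an artefact is low.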